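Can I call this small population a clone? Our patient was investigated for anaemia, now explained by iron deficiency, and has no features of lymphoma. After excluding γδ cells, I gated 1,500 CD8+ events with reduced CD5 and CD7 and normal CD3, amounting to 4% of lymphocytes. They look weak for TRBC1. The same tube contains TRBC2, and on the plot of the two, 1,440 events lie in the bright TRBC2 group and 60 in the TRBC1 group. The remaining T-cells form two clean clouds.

Yes, you can. Weak TRBC1 is misleading when it is the only isoform stained, because benign cells can then form a convincing dim cluster. Your tube also contained TRBC2, so you have measured isoform use directly and can follow the standard sign-out.

Start with the gate. You removed γδ cells and selected the population by CD8, CD5 and CD7. Neither isoform was used to choose the cells, so the reasoning is not circular. Your 1,500 events also comfortably exceed the minimum of 200.

Next, look at the internal control. Two clean background clouds show that both antibodies are working. As a rough guide, normal T-cells have one to two TRBC2-positive cells for every TRBC1-positive cell.

Then divide the TRBC2-positive events by the TRBC1-positive events. For your gate, 1,440 divided by 60 is 24. Restriction is indicated above 5.7 or below 0.18, assuming your laboratory has verified those cutoffs. This population is therefore TRBC2-restricted, with 96% of its cells using that isoform. The weak TRBC1 signal does not contradict this, as TRBC2-restricted cells can show it.

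Cytoplasmic staining would be the next step if surface CD3 were weak or neither isoform stained clearly. With normal CD3 and bright TRBC2, you do not need it. Nor do you need a molecular test just to establish restriction.

Finally, interpret the clone in context. Small clones, mostly CD8+, turn up in something like one in ten samples without T-cell malignancy. Size alone cannot prove that one is harmless, but the phenotype and history you describe fit an incidental finding. I would write: "A TRBC2-restricted CD8+ population represents 4% of lymphocytes. In this clinical setting, it is consistent with a T-cell clone of uncertain significance."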